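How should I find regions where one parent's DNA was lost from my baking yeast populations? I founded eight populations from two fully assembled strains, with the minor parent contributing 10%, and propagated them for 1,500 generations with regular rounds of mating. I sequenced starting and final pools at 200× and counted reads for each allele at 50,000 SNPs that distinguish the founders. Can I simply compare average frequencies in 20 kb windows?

Yes, window averages suit these data.

Fine-scale ancestry maps become doubtful when software must recognize old, rare tracts before they can be counted. Short tracts escape recognition, especially in highly recombining regions, and the resulting gaps can pass for biology. You are counting known founder alleles directly. A read carrying the minor parent's allele counts equally whether the surrounding tract is 500 bases or 500 kilobases long, and no posterior cutoff is involved. You therefore have no need to compare tract callers or retreat to broader scales.

1. Filter out SNPs in repeats, those with poor mapping quality, and those with abnormal depth. Align in a way that treats both founder assemblies equally, and use coverage to flag aneuploidy.
2. At each retained SNP, divide the minor parent's read count by the total. Keep sites with zero minor-parent reads, since those may be the losses you want.
3. Average these frequencies within each 20 kb window, using the same sites at both time points. You should have roughly 80 SNPs per window before filtering. Flag windows with very few.
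4. Subtract the starting frequency from the final frequency, separately for every population.
5. Plot the eight changes along each chromosome with their mean. Its standard error is the standard deviation among populations divided by √8. Linked SNPs are not independent replicates.
6. Compare the declines with neutral simulations that match your bottlenecks, mating schedule and read depth. Take the largest mean decline from each simulated experiment, and use the 95th percentile of those values as a genome-wide threshold.
7. Merge adjacent windows that pass, and report them as candidate regions.

An allele starting at 10% can disappear from one flask by drift, so parallel declines are the persuasive evidence. Linkage will usually make each region wider than the selected site itself.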